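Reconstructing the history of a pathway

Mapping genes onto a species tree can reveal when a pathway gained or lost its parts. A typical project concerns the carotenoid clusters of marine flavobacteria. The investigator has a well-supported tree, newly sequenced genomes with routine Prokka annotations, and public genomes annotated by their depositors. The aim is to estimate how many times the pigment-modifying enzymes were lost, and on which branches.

Begin by taking every genome back to unannotated FASTA and letting antiSMASH predict its genes, with the options `--taxon bacteria --genefinding-tool prodigal --cb-knownclusters`. A reconstruction treats each zero in the gene matrix as biology, so one false zero can add an evolutionary event.

Ready-made annotations can supply such zeros. Unless told otherwise, Prokka omits protein-coding genes that overlap a predicted RNA, including a weakly supported tRNA on the complementary strand, and antiSMASH carries the omission forward. Deposited annotations may have the same defect. Because close relatives have similar DNA, they can all attract the same mistaken prediction, imitating a single loss in their common ancestor.

From the fresh calls, assign orthologues by protein similarity and conserved order. Test every zero with tblastn and inspect the DNA between the flanking genes. Code recovered genes as present, distinguish disrupted copies, and treat positions beyond a contig end as missing data. Only then infer gains and losses.

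Little is known about how common this artefact is. To gauge its effect on your tree, compare old and new calls by coordinates and see which inferred losses disappear.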